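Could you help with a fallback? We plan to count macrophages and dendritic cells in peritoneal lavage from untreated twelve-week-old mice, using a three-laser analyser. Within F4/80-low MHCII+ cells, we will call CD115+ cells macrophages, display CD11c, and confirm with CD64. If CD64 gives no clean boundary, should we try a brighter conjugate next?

Before buying one, question the assumption that CD115 names a single lineage. Labels earn their specificity in limited surveys, and can pick up strangers elsewhere. A mouse line used to delete genes in brown fat, for instance, also acts in a small brain structure that routine checks omit.

Your strangers are apparent conventional dendritic cells, mixed with macrophages in the CD115+ CD11c+ subset. Your rule would inflate macrophages at their expense.

CD64 doesn't resolve that subset, and CD206 does so incompletely, so try intracellular RELMα. After cold surface staining, fix, permeabilise and stain, using a matched fluorescence-minus-one control for the threshold. In each mouse, count RELMα-positive double-positive cells as macrophages and the negative ones as dendritic cells.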